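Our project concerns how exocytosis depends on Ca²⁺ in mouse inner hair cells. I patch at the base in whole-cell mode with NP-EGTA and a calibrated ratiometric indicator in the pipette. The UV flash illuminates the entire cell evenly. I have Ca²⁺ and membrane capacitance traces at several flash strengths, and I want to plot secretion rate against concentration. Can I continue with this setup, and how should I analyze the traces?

Traces like yours arise when photolysis raises Ca²⁺ throughout the cell at once and fusing vesicles add membrane, increasing capacitance. Whole-cell recording suits that measurement, so carry on.

Pipette loading becomes a concern when Ca²⁺ is released at one spot and its travel along the cell is timed. Fresh cage from the pipette probably acts as a sink, slowing the spread and making it look directional, which is why such work calls for intact, ester-loaded cells. Your flash covers the whole cell, so there is no travelling front to distort. You also measure the concentration reached and need electrical access for capacitance.

Allow the pipette solution to equilibrate, monitor series resistance, and record a baseline before each flash. Convert the postflash ratio to concentration with your calibration. Fit the fast capacitance rise with ΔC(t) = A(1 − exp(−kt)), where A is its amplitude and t is time since its onset. Plot the rate constant k against concentration, allowing recovery between flashes and checking repeated responses for rundown.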